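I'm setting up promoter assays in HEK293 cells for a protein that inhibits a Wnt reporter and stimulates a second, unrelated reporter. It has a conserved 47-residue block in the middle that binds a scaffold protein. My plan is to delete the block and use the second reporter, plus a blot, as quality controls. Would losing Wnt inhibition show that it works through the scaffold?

A protein can lose an activity after a large internal deletion even though the segment responsible is still there, right beside the gap. It can be well expressed and active in another assay at the same time. This has been shown for one activity of adenoviral E1A, with reporters in one cell line, and you shouldn't bet on yours being different. Both your controls could pass with the block and scaffold wrongly accused.

Your biggest improvement is to look outside the block. Make deletions of 10 to 25 residues that cover it and the sequence on either side without any holes. Put wild type and empty vector on every plate. If part of this is a tightly folded domain, use surface substitutions there, as even a short deletion may ruin it.

Then cut inward from the N and C termini and ask whether a piece with no block still inhibits. Add a tag in case you remove your antibody's epitope. Pieces can be weaker than the full protein or work in cells that normally don't respond, so make sure the specificity matches.

Third, follow up any short deletion that kills activity, above all between domains, by putting back the same number of scrambled or unrelated residues. Simply shortening a linker can stop a protein working. If the filler works, you probably have a spacer. If fillers fail with normal expression and localization, the actual sequence probably counts. Do this for both reporters, because one may need only length and the other sequence.

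Now put it together. A specific, active piece lacking the block means the block isn't essential. If the only short deletion that fails is in a flank which that piece contains, inhibition belongs to the flank. You still won't know why the big deletion failed. If no piece works, nothing is settled, so turn to the deletions inside the block and their replacements for support.

Until you've done all three, describe the mutant as unable to inhibit and keep the scaffold out of your model.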